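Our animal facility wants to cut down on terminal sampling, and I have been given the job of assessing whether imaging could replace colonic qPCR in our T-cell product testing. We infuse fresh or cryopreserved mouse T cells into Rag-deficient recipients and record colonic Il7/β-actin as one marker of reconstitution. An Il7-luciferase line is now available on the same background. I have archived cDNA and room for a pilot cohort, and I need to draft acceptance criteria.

The natural first move is to plot light against qPCR and require a positive correlation. That could fail a perfectly good cell product. Light scales with producer number times activity per producer. In Il7/β-actin, producer number largely cancels, because epithelium supplies much of both transcripts.

Working T cells consume IL-7. That should shrink the overgrown epithelium and also relieve the apparent receptor-dependent repression of Il7. A successful infusion could thus dim the gut while modestly raising our qPCR marker. I will build the pilot around that possibility.

1. I will sample recipients and buffer controls at one time point, eight to twelve weeks after infusion, and confirm engraftment. I will image each mouse alive, image its excised colon, and divide the tissue between RNA and histology.
2. I will count producers per crypt and measure crypt height and the Ki67-positive fraction. This matters most, since cell number should dominate the image.
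3. I will calculate light fold change ÷ producer fold change. My acceptance criterion will be that this rough per-cell value moves in the same direction as Il7/β-actin.
4. I will include Rag-deficient hosts without the IL-7 receptor. They should have no hyperplasia, higher starting mRNA and no response to infusion. Ordinary recipients should climb toward them.
5. I will test consumption with receptor-deficient T cells, which should leave the hyperplasia in place, provided I can show they engrafted. Rag-deficient mice carrying only naive T cells of irrelevant specificity should resemble recipients if activation is unnecessary.
6. I will record colitis, which adds leukocyte RNA, and antibiotic use, which leaves less hyperplasia to reverse.

The imaging evidence is thin and other labs' findings vary, so our pilot must confirm the directions and supply the thresholds. Even if it does, I will propose imaging as a separate marker of reconstitution with its own limits. Neither assay reports available IL-7 protein, and proving increased transcription would take nascent RNA from sorted producers.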